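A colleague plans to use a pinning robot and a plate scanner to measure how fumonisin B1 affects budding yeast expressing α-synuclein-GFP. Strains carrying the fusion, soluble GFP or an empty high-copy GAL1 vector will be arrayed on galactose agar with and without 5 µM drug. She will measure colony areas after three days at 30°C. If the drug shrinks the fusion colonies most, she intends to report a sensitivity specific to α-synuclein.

The array needs a fourth strain expressing GFP with a C-terminal Ste18 or Ras2 membrane anchor. At this expression level, yeast with anchored GFP grow much worse on fumonisin B1 than yeast with soluble GFP. Scanning the colonies precisely will not reveal that omission, and her criterion could be met without any α-synuclein.

She should pin all four strains on both media, keeping protein levels similar. Empty vector will show how much the drug slows growth by itself. If both the anchored control and the fusion impair growth, the first thing to try is matching their measured abundance, for example by GFP immunoblot. She can then divide each strain's colony area with drug by its area without drug. Only a defect exceeding that of anchored GFP is a candidate for specificity.

Is that comparison sure to isolate an α-synuclein effect? No. The proteins could slow growth through separate mechanisms, and the approach is unproven. She should add the strain, describe any excess as possibly specific, and drop the claim if the ratios are similar.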